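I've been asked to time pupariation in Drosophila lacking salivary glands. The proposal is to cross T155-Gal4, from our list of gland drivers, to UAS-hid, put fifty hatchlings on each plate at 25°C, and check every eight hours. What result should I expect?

I notice that only a catalogue label confines the killing to one organ. Markers often reach cells their describers never checked, and those cells' contributions get misassigned. Astrocyte-sorting beads bring along myelin-lineage cells, probably because they share the antigen.

My equivalent passengers would be killed. In fact T155 with hid gives no surviving larvae, nor do AB1, C147 or 34B, probably because vital tissues express them. I'd have nothing to time, and might blame gland loss.

I'll use GawB-derived hsp70-Gal4 instead, without heat shock, since it is constitutively on in the glands. I'll check that with nuclear GFP in each instar, keep everything below 30°C, including the microscope stage, and feed fresh, moist yeast paste. I should then get puparia. Any delay is unknown, so I'll confirm gland loss and time them against reporter-only controls.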